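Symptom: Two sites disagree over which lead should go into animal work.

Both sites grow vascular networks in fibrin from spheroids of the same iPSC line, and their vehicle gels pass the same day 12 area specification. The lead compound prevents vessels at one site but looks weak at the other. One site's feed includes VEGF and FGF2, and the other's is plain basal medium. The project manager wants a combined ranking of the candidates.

Such disagreements can arise when cultures reach similar networks by different paths. VEGF and FGF2 encourage sprouts to leave the spheroids, whereas basal cultures begin assembling vessels within them. A compound may block network formation in only one setting, so matching vehicle areas do not make the assays interchangeable. Averaging the sites would dilute a potentially real effect.

Postpone the ranking, because site and medium are currently confounded. Have one site test every candidate on shared plates, both unsupplemented and with 50 ng/mL VEGF plus 20 ng/mL FGF2. Include vehicle gels for each feed and repeat across independent differentiations. Fit response against compound, medium and their interaction, with differentiation as a block. The interaction tests whether the feed changes the compound's effect. Inspect the images too, since sheets and rounded cells can be counted as vessel area.

Report two effects per candidate and keep any that is convincingly active in either feed. Be cautious about choosing an animal model from this pattern alone, as equating the feeds with angiogenesis and vasculogenesis rests mostly on appearance.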